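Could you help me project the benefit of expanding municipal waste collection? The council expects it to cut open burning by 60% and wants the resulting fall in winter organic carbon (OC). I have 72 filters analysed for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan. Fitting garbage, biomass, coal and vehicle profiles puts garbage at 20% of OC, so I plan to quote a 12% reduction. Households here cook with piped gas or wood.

Your projection inherits any error in that 20%, and your source list lacks gas. Although gas may contribute only 1–2% of OC, it can supply much of a fitted PAH such as benzo[ghi]perylene. The model can cover the gap by enlarging garbage burning, and triphenylbenzene alone cannot hold it back.

First, add a natural gas profile to the mass balance, changing nothing else, and adopt this as your base run.

Next, compare all sources and marker residuals between the two runs. Too much predicted triphenylbenzene in the original suggests inflated garbage. Keep gas even if R² and χ² look the same and unapportioned OC grows.

Then try other garbage and biomass profiles individually, including a more smouldering garbage fire, to obtain a range.

Finally, multiply the revised share and its range by 0.60, and describe this as the reduction from directly emitted garbage OC.

The benefit could be roughly a third smaller than you planned to announce. Support for that size is slim, so take the number from your rerun instead of applying a discount.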